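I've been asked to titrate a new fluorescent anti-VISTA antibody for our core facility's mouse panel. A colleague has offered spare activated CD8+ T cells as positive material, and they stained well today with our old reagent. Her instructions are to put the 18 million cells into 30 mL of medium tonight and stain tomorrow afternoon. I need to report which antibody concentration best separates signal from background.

I should use at most 6 mL, since 18 million divided by 3 × 10⁶ cells/mL gives that limit. Mouse CD8+ blasts seeded more thinly lose surface VISTA within a day, although dense ones hold it for three days or longer. With 30 mL, my positive material could turn negative and I might reject a good reagent. I'll plate 200 µL per well in a 96-well plate. Only one lab's experience supports that cutoff, so tomorrow I'll check a separate aliquot with the old antibody before titrating.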